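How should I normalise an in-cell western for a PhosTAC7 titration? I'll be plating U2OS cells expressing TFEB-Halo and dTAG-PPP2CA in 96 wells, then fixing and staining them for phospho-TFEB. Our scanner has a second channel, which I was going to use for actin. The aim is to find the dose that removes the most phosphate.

Dividing by actin is customary, but it cannot distinguish losing phosphate from losing TFEB. In your system, PhosTAC7 and HDPIC both reduce TFEB-Halo as the dose climbs, without the gel shift of dephosphorylation, so your best-looking well could simply hold the least target.

Retag as TFEB-dTAG and bromoTAG-PPP2CA and use BDPIC, which works at 100 nM for two hours. For this or any other target, give the second channel to total target and calculate phospho/total. Add vehicle wells and inactive PPP2CA H118Q wells, and score only decreases that need both compound and active enzyme.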